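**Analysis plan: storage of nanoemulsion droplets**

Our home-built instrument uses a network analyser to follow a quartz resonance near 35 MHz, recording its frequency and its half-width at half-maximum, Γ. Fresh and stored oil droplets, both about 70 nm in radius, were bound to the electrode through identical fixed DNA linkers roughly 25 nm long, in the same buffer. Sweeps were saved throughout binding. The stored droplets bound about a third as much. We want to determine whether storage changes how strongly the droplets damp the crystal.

Compare the samples by the coefficient a in ΔD = a|Δf|^0.85, holding the exponent equal for both. Obtain ΔD as 2ΔΓ/f, where f is the frequency of the measured resonance.

Bandwidth readout senses the same physics as ring-down QCM-D. Flow around each linked droplet affects distant neighbours, so damping grows more slowly than coverage while |Δf| grows in proportion. Lower binding alone would raise the stored sample's ΔΓ/|Δf| by nearly a fifth. That ratio has no accessible dilute limit, so a straight-line intercept would remain biased.

1. Measure shifts from the moment before droplet binding, using one frequency convention.
2. Bin the rising portion above noise and drift, and inspect log ΔD versus log |Δf|. Evidence for droplets is thin, so confirm straight lines with slopes near 0.85, or adopt another jointly supported exponent β.
3. Take a as the geometric mean of ΔD/|Δf|^β.
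4. Require this quotient to show no trend and to give the same a within a common frequency window. Should the exponents differ, compare damping at equal |Δf|.
5. Tabulate a alongside its exponent, units and fitted interval.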